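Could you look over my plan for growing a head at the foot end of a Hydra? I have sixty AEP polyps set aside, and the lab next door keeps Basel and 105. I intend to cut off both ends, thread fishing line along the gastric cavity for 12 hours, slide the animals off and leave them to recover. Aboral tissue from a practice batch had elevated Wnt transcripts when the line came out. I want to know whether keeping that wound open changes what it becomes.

Make two changes: borrow Basel, and add a second amputation. AEP raises Wnt expression after transverse impalement yet forms no ectopic heads, whereas Basel and 105 do form them. Even in a responsive strain, your plan should give few or no aboral heads, probably because the regenerating oral end recovers its inhibitory ability first.

1. Remove the head and foot from Basel polyps and thread them lengthwise at once.
2. After 12 hours, take out the line and cut off the oral half.
3. Keep the aboral halves, tracking which end is which.
4. On day four after injury, count tentacles at each aboral end.

Prepare a matched group whose line is withdrawn immediately, with the same second cut at 12 hours. That comparison answers your question about wound duration. Use transversely impaled Basel without head or foot as the positive control, and impaled intact polyps as the negative control.

You can run some AEP alongside. Its failure with lengthwise threading is extrapolated from transverse wounds, and this would check it in your stock.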